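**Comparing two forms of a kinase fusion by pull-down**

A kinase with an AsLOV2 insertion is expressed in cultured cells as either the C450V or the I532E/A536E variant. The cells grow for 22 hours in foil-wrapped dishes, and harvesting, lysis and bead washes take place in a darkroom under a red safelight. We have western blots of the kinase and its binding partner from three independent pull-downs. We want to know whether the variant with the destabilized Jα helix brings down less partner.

Analyze these blots in the ordinary way. Both mutants can remain light-responsive when cells are illuminated for hours, and Q513L is then the preferred dark-state control. Here, growth and handling exclude blue light, so nothing drives that response and no new mutant is needed.

1. Quantify unsaturated bands and subtract local background, so that intensity tracks the amount of protein.
2. Divide the partner signal by the recovered kinase signal in each lane, because the variants may express differently.
3. Check the input lanes for similar amounts of partner, since a smaller supply could resemble weaker binding.
4. Compare the normalized values within each pull-down, then report the mean and spread across all three. This allows for variation between blots.
5. Describe the outcome as a difference between the two variants, because helix destabilization only approximates the illuminated protein.

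Should the project add prolonged illumination, run each mutant with and without light first. Findings on how well they stay locked differ from lab to lab.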